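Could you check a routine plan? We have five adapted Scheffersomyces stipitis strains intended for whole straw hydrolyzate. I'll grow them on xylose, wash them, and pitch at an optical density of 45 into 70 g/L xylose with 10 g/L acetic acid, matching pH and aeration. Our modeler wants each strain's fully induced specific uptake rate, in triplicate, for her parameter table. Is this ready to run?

Your inocula are spared a transition that they will face in use, which can conceal an ability needed only during that transition. In whole hydrolyzate, cells finish the glucose and then have to turn on xylose metabolism in acid. Adaptation may improve that step, so xylose-grown cells can give a misleading order of merit for the process.

For that to spoil a result, though, the quantity sought has to include the transition. Your modeler has asked for the rate once induction is complete. The strains may well differ in how quickly they get there, but that cannot change this number.

Go ahead with xylose precultures. Divide the xylose consumed by elapsed time and mean biomass, over a common interval ending before any flask runs out, and report it as fully induced uptake.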